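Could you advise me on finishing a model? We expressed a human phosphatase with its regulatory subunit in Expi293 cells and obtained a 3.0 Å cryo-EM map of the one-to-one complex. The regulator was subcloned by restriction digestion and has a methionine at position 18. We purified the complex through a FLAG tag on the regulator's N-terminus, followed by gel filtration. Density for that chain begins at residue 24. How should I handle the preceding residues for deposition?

Build from residue 24, deposit the full construct sequence, and describe the preceding residues as unresolved and probably mobile. Missing density can mean missing residues when an untagged subunit is purified through its partner, because leftover cloning bases may favor a downstream start and the shortened chain can still assemble. You captured the complex through its single regulator's own N-terminal tag, which a chain starting at methionine 18 would lack. Your purification therefore selected intact termini, and you need no recloning or deletion control. Proceed with normal refinement and validation, noting the tag in your methods.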